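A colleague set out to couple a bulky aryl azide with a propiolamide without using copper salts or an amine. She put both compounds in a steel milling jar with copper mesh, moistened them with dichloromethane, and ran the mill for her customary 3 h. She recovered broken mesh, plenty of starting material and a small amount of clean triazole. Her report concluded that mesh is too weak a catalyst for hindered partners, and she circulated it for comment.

The conclusion is premature because the attempt lacked sodium ascorbate and ended early. Omitting a reductant is understandable when the metal must be oxidized to Cu(I). Nevertheless, ascorbate can raise the early yield about threefold, and extending the run to 6–8 h can bring most of the material through to product. It may draw Cu(I) out of surface oxides and hold it in that state, though this has not been established.

She should repeat the work as follows.

1. Assess the azide's sensitivity to heat and impact. Remove any leftover sodium azide, which makes explosive compounds with both copper and dichloromethane.
2. Wash the mesh with 1 M HCl, water and acetone. Dry it and cut 5 mm squares.
3. Place 0.025 mmol of alkyne, 1.5 equivalents of azide and 1.0 equivalent of sodium ascorbate in a 1.5 mL steel jar with five 3 mm balls. Add mesh weighing eight times as much as the alkyne.
4. Moisten with 0.23 µL of dichloromethane per milligram of solids, counting the mesh. Prepare a matching jar without ascorbate.
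5. Run both at 30 Hz, determining conversion by NMR with an internal standard after 3, 6 and 8 h. Keep going for as long as it improves.
6. Inspect the copper. Etching is a qualitative sign of activation, whereas the breakage she saw shows only mechanical wear.
7. Extract the contents with dichloromethane, wash with 1 M HCl, water and brine, and chromatograph.

If she also tries a copper salt, she should give it the same milling time, since a long mesh run beating a short salt run says nothing about speed. Any scale-up should be gradual, in a larger shielded jar, with a fresh time course.

These conditions rest on very few substrates at milligram scale, and the copper loading is unoptimized. Her own paired jars should decide what the revised report says.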